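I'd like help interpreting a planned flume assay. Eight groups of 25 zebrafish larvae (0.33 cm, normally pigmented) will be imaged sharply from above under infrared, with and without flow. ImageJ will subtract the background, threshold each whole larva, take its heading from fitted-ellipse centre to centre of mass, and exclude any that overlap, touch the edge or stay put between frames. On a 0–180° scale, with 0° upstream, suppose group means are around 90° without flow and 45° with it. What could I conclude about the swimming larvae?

Let's start with the scale. We have folded left and right together, so randomly oriented larvae average 90°, perfect upstream alignment gives 0°, and downstream alignment gives 180°. A move from 90° to 45° is a large shift, provided our arrow really points from tail to head.

So we first ask whether those two centres define an arrow. ImageJ's ellipse is centred on the outline's geometric centroid, while its centre of mass is weighted by intensity. On a purely binary mask they coincide, but when the threshold selects the larva and we measure the background-subtracted grey values, the strongly contrasting eyes and head pull the centre of mass forward. Sharp images of pigmented larvae suit this well. Noise in that small offset would pull means towards 90°, so it would not manufacture 45°. Reversed contrast would flip the arrow, but the larvae would then have to be strongly facing downstream, which is unlikely. Overlaying arrows on a few frames confirms the polarity.

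Then we ask whom the exclusions remove. Dropping stationary larvae removes resting fish and perhaps some holding position perfectly, while overlaps and edge contacts remove crowded ones. To create a 45° shift from no real preference, we would have to discard a large share of the larvae, selectively those facing downstream, and only during flow. These rules give little reason to expect that, and losing position holders would, if anything, weaken the effect. They mainly limit our claim to the moving, separately visible fish.

We can therefore conclude that the swimming larvae show positive rheotaxis, with no net upstream or downstream bias in still water and a clear upstream bias in flow. The mean does not imply that individuals swim at 45°, since half aligned perfectly and half oriented randomly would give the same value. We should show the angle distribution and numbers retained alongside the eight paired means.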